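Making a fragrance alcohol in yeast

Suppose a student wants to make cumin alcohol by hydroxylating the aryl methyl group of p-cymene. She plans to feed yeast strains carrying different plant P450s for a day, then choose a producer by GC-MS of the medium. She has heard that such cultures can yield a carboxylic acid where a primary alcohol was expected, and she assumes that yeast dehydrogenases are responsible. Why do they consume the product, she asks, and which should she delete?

The usual approach is to rank strains by their alcohol peak and blame any loss on the host. That risks discarding active enzymes, and it commits the student to strain engineering before she knows what needs fixing.

The effect itself is real. Yeast expressing grass CYP81s that oxidize pinoxaden gives the acid after a day, with no alcohol detectable in the medium. Continued oxidation of the alcohol is the most plausible account, but the P450 might do this itself, in which case deleting dehydrogenases might achieve little. The alcohol might also be present somewhere, or in some form, that the analysis misses. Whether p-cymene behaves like pinoxaden is something she must find out in her own strain.

1. Feed each P450 strain alongside an empty-vector control, taking care to limit evaporation of the substrate. Sample at about 3 and 24 hours.
2. Search for the alcohol, aldehyde and acid, which lie 15.995, 13.979 and 29.974 Da above p-cymene. Their neutral masses are 150.104, 148.089 and 164.084. Acidify before extraction and derivatize a portion so that GC-MS can reveal the acid.
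3. Confirm the peaks with standards. Cumic acid that depends on the P450 demonstrates turnover even when cumin alcohol is absent.
4. Test negative strains as microsomes, again seeking all three products, and give any microsomal negative a full day in live cells. Either format can miss activity, so match doses if they disagree. Conversion of an easier substrate shows only that the enzyme is functional.

For production, turnover and alcohol yield are separate questions. A strain that gives only acid has an active enzyme but is not yet a useful source of fragrance. She should postpone the deletions, retain every enzyme that oxidizes the methyl group, and develop first the strain and harvest time that give the most confirmed cumin alcohol.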